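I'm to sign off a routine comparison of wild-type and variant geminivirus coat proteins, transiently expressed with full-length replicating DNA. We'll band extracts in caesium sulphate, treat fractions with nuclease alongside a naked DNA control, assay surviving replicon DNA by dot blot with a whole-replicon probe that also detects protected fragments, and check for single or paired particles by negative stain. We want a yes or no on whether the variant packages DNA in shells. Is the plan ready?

Most people would ask about free DNA posing as packaged DNA, but the controlled digestion covers that. I pause instead at recognising particles by contour, since different objects with one contour get pooled under one name. Here, a protein with a failed geminate interface can make many doubles, adjacent isometric shells that band like wild type. A claim about geminates would require pairs with straight, full-width junctions.

For that confusion to hurt me, though, doubles and geminates would have to give different answers to my question. Both consist of shells, as do singles, and any of them containing protected DNA means yes. Doubles may well be present without changing the verdict.

I'll approve the plan as written. If shells and protected replicon turn up in the same fractions, we'll report that the variant encapsidates DNA.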